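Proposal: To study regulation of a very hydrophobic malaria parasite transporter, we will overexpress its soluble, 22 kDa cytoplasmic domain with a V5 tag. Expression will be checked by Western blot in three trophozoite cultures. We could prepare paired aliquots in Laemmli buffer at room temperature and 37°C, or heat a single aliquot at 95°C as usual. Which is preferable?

Review: Heating by habit is risky whenever the thing measured is less tolerant than the material around it, because its loss passes for absence. The mention of a transporter raises that concern. Very hydrophobic multipass proteins can fail to appear even after 37°C, probably because their membrane-spanning regions aggregate, and they warrant a room-temperature aliquot before anyone reports no expression.

That problem requires a hydrophobic membrane protein as the target. Your construct contains only the soluble domain, with none of the membrane helices, and that domain is what the V5 antibody will detect. Paired incubations would double your lanes for no useful gain.

Take the second option. Add an equal volume of 2× Laemmli buffer, heat at 95°C for five minutes, and run the three samples with your normal untagged and loading controls.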